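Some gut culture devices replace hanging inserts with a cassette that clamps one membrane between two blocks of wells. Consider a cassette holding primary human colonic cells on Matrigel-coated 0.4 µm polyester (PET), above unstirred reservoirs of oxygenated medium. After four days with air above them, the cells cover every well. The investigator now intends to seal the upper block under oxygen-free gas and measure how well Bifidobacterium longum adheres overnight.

The cassette first needs a different support. Sheets that thrive in air on this membrane can die or detach under anaerobic gas with bacteria. Use 8 µm PET treated with plasma, aminosilane and glutaraldehyde to anchor collagen. Gel neutralized 1 mg/mL collagen I on it, dry at 40 °C for at least five hours to leave a roughly 5 µm film, rinse, and coat with Matrigel. Without the film, large pores prevent confluence. Evidence is limited, so compare whole-well coverage on both supports after the complete exposure.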